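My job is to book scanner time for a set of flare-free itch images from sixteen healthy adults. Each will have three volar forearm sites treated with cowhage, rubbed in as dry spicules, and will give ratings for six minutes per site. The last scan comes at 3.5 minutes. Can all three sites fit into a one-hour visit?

The timetable assumes that this stimulus stays local, and a property like that can depend on delivery, since different routes reach different nerve endings. Cowhage does lose it when injected as an extract, probably by reaching deeper mechano-insensitive fibres. A flare of over 10 cm² would make these visits useless.

But that takes fluid placed within the skin, and we'll have only dry spicules, the very form in which cowhage is nearly flare-free. I have no need of the injectable alternatives, β-alanine and dilute BAM8-22.

I'll book one hour each, start the sites at least 10 minutes apart, and scan at baseline, 1.5 and 3.5 minutes as usual.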